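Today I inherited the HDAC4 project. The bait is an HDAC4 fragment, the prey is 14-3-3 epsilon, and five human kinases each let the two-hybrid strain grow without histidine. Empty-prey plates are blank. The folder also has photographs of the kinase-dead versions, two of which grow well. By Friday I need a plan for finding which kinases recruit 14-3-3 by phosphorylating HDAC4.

The natural first move is to cross off those two. But 14-3-3 binds plenty of kinases, so either might tether the partners well enough to give colonies, hiding a real contribution from catalysis. I'll log both as undetermined.

I therefore need all five in human cells, each active and dead at matched expression, alongside empty vector. I'll measure phosphostain per total protein on immunoprecipitated HDAC4, then the fraction of input HDAC4 that 14-3-3 beads retain. Any active kinase that reproducibly beats both controls on both readouts stays, however its mutant grew.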